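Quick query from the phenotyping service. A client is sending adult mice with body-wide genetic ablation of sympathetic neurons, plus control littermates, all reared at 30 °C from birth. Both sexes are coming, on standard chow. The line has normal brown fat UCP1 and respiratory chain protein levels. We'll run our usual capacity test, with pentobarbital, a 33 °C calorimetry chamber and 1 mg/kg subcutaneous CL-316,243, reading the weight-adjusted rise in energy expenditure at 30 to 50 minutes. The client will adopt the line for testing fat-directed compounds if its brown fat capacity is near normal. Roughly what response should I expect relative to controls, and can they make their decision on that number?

CL-316,243 acts directly on adipocyte beta-3 receptors, so missing nerves do not interrupt the stimulus, and 1 mg/kg should be near saturating. Pentobarbital suppresses movement, while 33 °C minimizes thermoregulatory demand. Rearing at 30 °C leaves both genotypes with little sympathetic recruitment of brown fat, consistent with their similar UCP1 and respiratory chain levels. Any denervation supersensitivity should mainly shift the dose needed, with less effect on the maximum.

Heat output nevertheless depends on the slowest step, including fuel and oxygen supply. An extra 0.2 W for 50 minutes is 600 J, equivalent to about 15 mg of fat. The lipid-rich brown fat of warm-reared mice, supplemented by directly stimulated white fat lipolysis, should cover that. Oxygen has no comparable reserve. The same output needs about 0.6 mL per minute, requiring roughly 3 to 4 mL of blood per minute even at nearly complete extraction. That is a substantial share of an anaesthetized cardiac output of perhaps 10 to 15 mL per minute.

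Controls can support this flow through sympathetic increases in heart rate, contractility and venous return, with constriction of other vascular beds, although pentobarbital blunts these reflexes. Body-wide ablation largely removes that support, and a selective beta-3 agonist provides little direct cardiac stimulation. Dilating the fat's vessels could therefore lower pressure and cap oxygen delivery. Adrenal catecholamines might compensate partly, but cannot be assumed sufficient. Poor skin perfusion could also slow absorption, though the generous dose makes this secondary. Neither weight adjustment nor including both sexes separates limited delivery from limited tissue capacity.

Expect a smaller rise than in controls, perhaps around half, with moderate confidence in the direction and little in the size. The client should not decide on that number, because inadequate circulation risks making normal brown fat look deficient. Base adoption on CL-stimulated respiration of isolated brown adipocytes from both genotypes, scaled to depot cell number.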